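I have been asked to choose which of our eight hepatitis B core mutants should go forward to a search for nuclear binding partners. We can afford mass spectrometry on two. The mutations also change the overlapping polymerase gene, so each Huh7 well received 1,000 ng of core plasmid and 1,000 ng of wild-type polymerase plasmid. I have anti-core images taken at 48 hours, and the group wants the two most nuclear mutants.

My shortlist depends on those images, and the 1:1 mix worries me. Extra polymerase tends to hold core in the cytoplasm, so I could discard a good nuclear candidate. I need to repeat the imaging before ranking anything.

First, I will bring polymerase below one-fifth of the core plasmid mass. With total DNA T and polymerase-to-core ratio r, polymerase mass is T × r/(1 + r), which puts the ceiling at T/6. For 2,000 ng, that is 333 ng. I will start with 250 ng polymerase and 1,750 ng core plasmid for every construct.

Second, I will check that dose. The limit rests on experience with one construct in Huh7, and our promoter could be stronger. Using a mutant that accumulates in nuclei, I will hold core plasmid constant and try 0, 60, 125 and 250 ng polymerase, balanced with empty vector. If nuclear signal falls with dose, I will go lower.

Third, I need our own wild-type baseline across a few doses and times. Wild type can be substantially nuclear at 24–48 hours or at low expression. Each comparison gets the same dose, harvest time and antibody, plus a Western blot to check comparable expression. I will also check whether our constructs make large envelope protein, which can retain core too.

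Fourth, I will run the mutants alone, with low polymerase and, if we have one, with a core-deficient helper. I expect the most nuclear signal without helper, and I will trust shifts whose direction agrees throughout.

Fifth, I will score about 500 core-positive cells per coded sample as mainly nuclear, mainly cytoplasmic or mixed, in three independent experiments.

Finally, I will confirm shifts by fractionation and blotting, remembering that this may be less sensitive. No mutant gets dropped as cytoplasmic unless it stays that way without added polymerase. Then I can choose two.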